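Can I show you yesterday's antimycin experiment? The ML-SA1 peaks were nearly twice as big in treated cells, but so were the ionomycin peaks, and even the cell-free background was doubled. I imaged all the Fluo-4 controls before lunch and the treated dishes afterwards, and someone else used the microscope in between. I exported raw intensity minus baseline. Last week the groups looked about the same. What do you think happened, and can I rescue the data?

Most likely the microscope settings changed over lunch. Cell-free background shouldn't respond to antimycin, so a doubling of everything points to exposure, gain, illumination power or binning. Compare the metadata from a morning and an afternoon file, and ask the other user about manual settings such as neutral density filters.

You can probably rescue the data, because subtracting baseline leaves a scaling factor in place, whereas dividing by baseline removes it.

- Return to the original images and subtract each recording's cell-free background from every frame.
- Calculate ΔF/F0 for each cell, using the 30 to 60 seconds before ML-SA1 as F0.
- As a cross-check, divide each ML-SA1 rise by that cell's ionomycin rise. This helps because antimycin can raise resting calcium, which lowers ΔF/F0.
- Check the afternoon peaks for saturated pixels. Clipped ML-SA1 peaks are unrecoverable, and clipped ionomycin peaks invalidate the cross-check.

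If the groups now match, that agrees with last week. If a difference remains, repeat before believing it, since treatment is confounded with time of day. Should the settings prove identical, image buffer with and without antimycin, and check whether the afternoon dishes were loaded longer or washed less.

Next time, alternate control and treated dishes, stagger loading so each gets the same timing, and reload a saved acquisition profile after anyone else uses the microscope.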